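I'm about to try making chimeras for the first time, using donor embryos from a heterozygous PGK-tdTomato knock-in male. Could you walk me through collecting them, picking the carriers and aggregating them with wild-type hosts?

I'd aggregate at E2.5 and confirm carriers later, because paternal PGK-tdTomato may be too faint to sort at eight cells. PGK onset can follow the gene it sits in, so look up when the embryo starts transcribing that gene strongly. As a first guess, an early gene like Pou5f1 may allow sorting of morulae, while a later one like Sox2 means waiting for blastocysts.

1. Superovulate donor and host females with 5 IU PMSG, then 5 IU hCG 46 to 48 hours later, and mate. Prepare pseudopregnant recipients to plug one day later.
2. At E2.5, flush oviducts with M2 and keep intact eight-cell embryos.
3. Compare donors with wild-type hosts under fluorescence. If about half are clearly red, pick those. Otherwise use them all, making twice as many aggregates as you need.
4. Press wells into a dish with an aggregation needle, in KSOM drops under oil, and equilibrate at 37°C in 5% CO2.
5. Remove zonae in acid Tyrode's, a few embryos at a time, washing in M2 as soon as they dissolve. Naked embryos are sticky, so rinse your pipette in medium containing BSA.
6. Put one donor and one host in each well, touching, and culture for 24 hours.
7. Select aggregates with red cells and transfer eight to ten per uterine horn at 2.5 days post coitum, under your approved protocol.

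Culture a few spare donors to learn when the signal appears. If it is still unclear at transfer, give the aggregates another day, with recipients timed accordingly, or transfer them all and identify chimeras afterwards.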